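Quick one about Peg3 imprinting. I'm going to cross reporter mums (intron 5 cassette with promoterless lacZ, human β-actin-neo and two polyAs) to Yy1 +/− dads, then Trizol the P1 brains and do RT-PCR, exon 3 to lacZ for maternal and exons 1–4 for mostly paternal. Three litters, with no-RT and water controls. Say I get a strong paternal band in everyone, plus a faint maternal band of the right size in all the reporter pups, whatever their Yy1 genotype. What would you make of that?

Let's draw the two alleles. Only mum's carries lacZ, so a correctly spliced exon 3 to lacZ product must come from her chromosome. The introns and clean no-RT and water controls argue against DNA contamination, and the non-reporter littermates give us a specificity control.

What else differs about that allele? It carries a strong foreign promoter, which might generate the signal. But β-actin drives neo downstream of lacZ, so its ordinary transcripts cannot contain exon 3 joined to lacZ. It would have to act indirectly, loosening silencing at the Peg3 promoter several kilobases upstream. That is possible, and comparing Yy1 genotypes would not reveal it because both carry the cassette. Still, a real loss of the imprint should give substantial expression, whereas a faint band needs only slight leakage or a few expressing cells in a whole brain. We don't need a cassette effect to explain that, although this cross cannot exclude a small one.

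We also have two different amplicons from transcripts with different ends and stabilities, so their efficiencies won't cancel, and faint versus strong gives us no maternal percentage. Between Yy1 genotypes the amplicon is the same, so that comparison is fair, though endpoint PCR could miss a modest shift.

I'd read this as real, low-level maternal Peg3 transcription from the reporter allele, on top of the usual paternal dominance, with no sign that losing one Yy1 copy causes it. Since the Yy1 mutation comes from dad, we are testing dosage after fertilisation, not establishment of the imprint in the oocyte. Let's sequence the band to confirm the junction and use qPCR if we want to compare levels. To extend the claim to unmodified Peg3, we would check an expressed SNP in cassette-free reciprocal hybrids with a sensitive allele-specific assay.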